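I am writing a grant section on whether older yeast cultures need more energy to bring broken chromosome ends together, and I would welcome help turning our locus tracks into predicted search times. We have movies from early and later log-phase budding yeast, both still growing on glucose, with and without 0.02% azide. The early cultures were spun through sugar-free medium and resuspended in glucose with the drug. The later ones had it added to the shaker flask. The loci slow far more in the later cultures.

A locus slows under azide in cells that are losing ATP and also acidifying, and the extent of acidification depends on how they were handled. Adding the drug to a growing flask can remove most chromatin mobility, while adding it after sugar-free washes removes something like a third. Your age groups coincide exactly with those two routes, so any search times would inherit a difference that may have nothing to do with age.

Repeat both ages with both routes on the same day, including untreated and washed-then-refed cells at equal medium pH. Obtain K from the slope of the ensemble mean square displacement over the first ten lags. Compare K(azide)/K(untreated) between ages within each route, and model search times only from those comparisons.

Before claiming an energy requirement, measure ATP, cytosolic pH and volume, then match the pH with sorbate and the shrinkage with NaCl. If either reproduces the slowing, you need not invoke ATP. The acidification explanation remains tentative, and the rough sizes rest on one locus, so rely on your own comparison for the proposal.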